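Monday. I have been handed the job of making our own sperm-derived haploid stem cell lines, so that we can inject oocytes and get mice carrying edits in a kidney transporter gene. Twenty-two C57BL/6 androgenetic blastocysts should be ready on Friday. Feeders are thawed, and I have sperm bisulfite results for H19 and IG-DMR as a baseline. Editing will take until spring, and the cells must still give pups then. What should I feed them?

One medium throughout would be easiest, but serum-free outgrowths fail to passage, while continued serum gradually erodes both paternal imprints, even with a Src inhibitor replacing the MEK inhibitor. So I will change the serum and keep the inhibitors. From plating onward, I will use feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Friday's blastocysts go into DMEM with 15% fetal bovine serum. After one or two passages, everything moves permanently to serum-free N2B27. Few lines support this schedule, so I will bisulfite-sequence both regions early and again before injecting.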